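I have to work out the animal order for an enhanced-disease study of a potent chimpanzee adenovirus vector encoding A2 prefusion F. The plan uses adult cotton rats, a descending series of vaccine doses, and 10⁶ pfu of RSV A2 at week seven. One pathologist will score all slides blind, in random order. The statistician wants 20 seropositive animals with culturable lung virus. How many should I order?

Scorer drift would be most people's concern in a large study, but blind reading in random order keeps it from favouring any group.

What decides my order is the fraction of animals that qualify, and qualifying means responding to a vaccine while failing against its own strain. If the response and the protection arrive together, lowering the dose just turns protected responders into unprotected nonresponders. Hardly anyone stops in between.

With A2-based Ad26, only about one rat in a hundred qualifies after A2 challenge. Going up to 10⁶ pfu doesn't improve matters, and tends to worsen alveolitis in the controls too. I can only suspect this of our vector, but at that rate I'd need some 2,000 animals. An ordinary order would leave the key subgroup almost empty.

So the design comes before the number. For Ad26, breakthrough takes both a heterologous challenge, RSV B Wash 18537 at the usual 10⁵ pfu, and vaccination at the edge of seroconversion, 2×10⁵ to 6×10⁵ viral particles. I'll borrow the challenge and find our own window, piloting two- to threefold dose steps for roughly three quarters seroconversion. That should show what fraction are both seropositive and infected. I'll divide 20 by it, so that 40% would mean 50 animals at that dose, and add a margin, the controls and some protective-dose groups.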